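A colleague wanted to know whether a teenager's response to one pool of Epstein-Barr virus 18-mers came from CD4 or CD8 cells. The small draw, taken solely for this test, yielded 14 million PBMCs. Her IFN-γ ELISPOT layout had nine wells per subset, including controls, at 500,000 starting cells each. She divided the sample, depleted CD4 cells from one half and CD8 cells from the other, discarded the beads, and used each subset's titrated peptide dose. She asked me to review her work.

Depleting two halves separately wastes half of each subset, which hurts when the cells cannot fill the layout. In that case, one anti-CD8 separation serves both assays, because CD8 cells respond on their beads while CD4 cells remain unbound.

Here, however, each half held seven million starting cells, enough for 14 wells, and she needed nine. Saving cells would have answered nothing more, and each subset already had a suitable dose. Her design is sound. She should subtract background and report each subset's spots per 500,000 starting PBMCs as planned.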